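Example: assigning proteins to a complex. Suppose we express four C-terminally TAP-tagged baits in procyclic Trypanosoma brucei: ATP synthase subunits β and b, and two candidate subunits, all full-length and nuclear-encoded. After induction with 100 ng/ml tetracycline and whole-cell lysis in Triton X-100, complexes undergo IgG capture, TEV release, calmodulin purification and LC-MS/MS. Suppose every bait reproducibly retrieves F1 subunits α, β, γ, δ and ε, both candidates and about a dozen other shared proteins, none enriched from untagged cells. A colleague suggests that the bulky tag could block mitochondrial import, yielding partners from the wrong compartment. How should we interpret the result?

The tags are C-terminal, leaving any N-terminal mitochondrial targeting sequences free, so import should usually proceed. Whole-cell lysis would let us capture a bait stranded in the cytosol, but it would bring down chaperones and assorted cytosolic proteins. It would hardly retrieve all five F1 subunits and the same additional partners as three other baits. That pattern indicates that enough of each bait was imported and assembled, and any unimported fraction does not alter the interpretation.

Reciprocal recovery with β and b, together with the clean untagged control, supports assigning both candidates to the mitochondrial ATP synthase. The dozen other shared proteins are likely further subunits or closely associated factors.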